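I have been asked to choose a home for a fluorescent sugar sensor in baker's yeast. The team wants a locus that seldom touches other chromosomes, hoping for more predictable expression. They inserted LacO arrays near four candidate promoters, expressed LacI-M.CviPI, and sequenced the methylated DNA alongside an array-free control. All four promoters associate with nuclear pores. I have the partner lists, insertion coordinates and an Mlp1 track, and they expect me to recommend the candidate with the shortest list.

A methylation contact count depends on how far the array sits from a pore anchor. Within about 3 kb, it can be several-fold to more than tenfold lower than at 6–9 kb, probably because a short tether lets the enzyme visit less of the nucleus. Picking the shortest list might simply pick the most tightly held array. Local labeling would look healthy either way.

I will first measure from each insertion to the closest Mlp1 peak, looking left and right, and write that distance next to its count. Any array nearer than 6 kb needs rebuilding at 7–9 kb, so that I can rank all four at similar spacing.

For the reruns, I will use 256 repeats and two hours of weak induction. I will count nucleosome-depleted regions beyond 30 kb or on other chromosomes that exceed the control at log2 fold change above 0.7 and adjusted P below 0.05.

That spacing is only a working choice, and local context may matter. I will call a candidate isolated only if its list stays short with the array well clear of the anchor.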